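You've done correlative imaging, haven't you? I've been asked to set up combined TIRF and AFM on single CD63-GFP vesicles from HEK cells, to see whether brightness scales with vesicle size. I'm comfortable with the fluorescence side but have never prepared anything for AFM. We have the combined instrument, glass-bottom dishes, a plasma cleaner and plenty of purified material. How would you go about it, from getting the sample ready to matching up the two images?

I haven't run experiments myself, but I'd immobilize the vesicles sparsely on polylysine and image in buffer, TIRF first to limit bleaching.

1. Plasma clean the dish for two minutes, apply 0.01% poly-L-lysine for 10 minutes and rinse. Check that a blank is smooth and dark.

2. Add 100 nm multicolour beads as landmarks, then bind vesicles in filtered PBS for 20 minutes. Titrate to about one per 4 µm² and rinse without drying. If binding is poor, try anti-CD63 capture, though it biases the population.

3. Clamp the dish, mount a calibrated probe of about 0.1 N/m and allow 30 minutes to settle.

4. Record TIRF at fixed settings with the tip withdrawn and AFM laser off, correcting for background and uneven illumination.

5. Scan the same 10 µm area in a force-controlled mode at 100 to 200 pN, then rescan individual vesicles at about 5 nm per pixel.

6. Fit an affine transform to at least six beads, checking it against a spare one. Discard spots containing multiple particles.

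For a few hundred vesicles, plot integrated intensity against diameter on log axes, deriving diameter from spherical-cap surface area because vesicles flatten. That conversion can't correct for rupture or selective capture, so check the sizes against electron microscopy of the same stock and try another coating if large vesicles are missing. A slope near two suggests constant CD63 density, although tip broadening and evanescent decay can bias it. Count dark particles separately, and use untagged vesicles to set your detection threshold.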